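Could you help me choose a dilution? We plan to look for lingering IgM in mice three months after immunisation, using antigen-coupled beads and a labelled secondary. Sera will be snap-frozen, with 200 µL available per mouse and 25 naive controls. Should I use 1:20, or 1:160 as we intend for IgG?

Running short of serum is the usual objection to 1:20, but you will have plenty.

Your difficulty is a faint target in an unrefined sample, where accompanying substances can mute the readout. Sheep swab extracts, for instance, can inhibit PCR so much that diluting them uncovers infections. Your serum brings active complement, so at 1:20 you could wrongly decide that IgM has gone. At 1:160 there may be too little IgM to see.

Choose 1:20, but heat the serum beforehand at 56°C for 30 minutes. Complement can suppress signals two- to tenfold, and dilution helps abundant IgG much more than scarce IgM. Heat your naive controls too, and use their mean plus three standard deviations as the cutoff. Not every lab sees a benefit, so first check on split samples that heating widens the gap between weak positives and negatives.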